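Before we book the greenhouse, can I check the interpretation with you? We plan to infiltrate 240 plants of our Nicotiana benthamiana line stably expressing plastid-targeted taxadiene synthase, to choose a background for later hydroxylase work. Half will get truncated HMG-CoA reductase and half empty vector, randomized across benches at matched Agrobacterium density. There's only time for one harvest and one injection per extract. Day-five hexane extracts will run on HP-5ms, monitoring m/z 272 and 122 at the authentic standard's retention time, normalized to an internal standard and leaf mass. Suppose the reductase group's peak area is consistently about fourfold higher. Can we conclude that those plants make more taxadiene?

Infiltration itself changes terpene metabolism, but your matched empty vector covers that, and randomization covers bench effects. The internal standard handles extraction and injection losses. Water loss could inflate values per unit leaf mass, though a fourfold effect would require obviously shrivelled tissue.

The harder issue is what else the reductase does. It drives the cytosolic mevalonate pathway, whereas your synthase draws on plastid GGPP, made mainly through the MEP pathway. Some precursor crosses between compartments, so a real gain is possible, but the most direct effect is to supply the plant's own cytosolic terpenoid metabolism. The extra products would appear specifically in the treated group, and hexane would extract many of them.

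Nicotiana makes diterpenoids of its own, including geranyllinalool derivatives. Diterpene hydrocarbons commonly share taxadiene's mass of 272, and diterpene alcohols can yield that ion by losing water. From memory, geranyllinalool elutes in the same general region on this type of column, although I cannot say that it would overlap your peak. The m/z 122 ion is more characteristic of taxadiene, but is not unique to it. A matching 122/272 ratio would be reassuring, yet two ions give limited evidence of purity, and the standard only shows where taxadiene elutes. Replication cannot help, because an induced contaminant would be just as consistent across 120 plants as real product.

With one injection, you could not go back to find out. I would therefore acquire full scans alongside the selected ions in that same run, and infiltrate a few plants lacking taxadiene synthase with the reductase in the same batch.

As designed, the fourfold increase carries a real risk of including an endogenous terpenoid, so it would not alone establish more taxadiene. If the enlarged peak matches the standard's full spectrum and is absent from the synthase-free plants, you can conclude that the reductase plants accumulate more.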